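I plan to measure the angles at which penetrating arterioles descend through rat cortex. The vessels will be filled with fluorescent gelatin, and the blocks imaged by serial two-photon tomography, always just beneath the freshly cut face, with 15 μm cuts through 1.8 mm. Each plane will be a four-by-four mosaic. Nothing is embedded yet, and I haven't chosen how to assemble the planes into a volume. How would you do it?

You needn't worry about losing signal in the deep layers, because cutting brings each one to the surface in turn.

Think instead about what will define straight down. If you align successive images using the very object whose course you want, movement of the image and movement of the object are indistinguishable. If you leave them unaligned, any small bias builds up from one to the next.

Registering on your arterioles would thus tend to pull slanting vessels upright. Trusting the stage could make upright ones slant, since planes that match their neighbours within 20 μm can still creep a few hundred microns over a stack. That creep can lie mostly on one axis, probably owing to the one-way blade stroke, and you would read it as a preferred vessel direction. Those sizes come from a single instrument, so yours needs measuring.

Give the block a reference of known shape. Mix fluorescent agarose spheres, about 90 μm across, into the embedding medium, enough for a few hundred in each plane. Each will cross about six sections with its true lateral centre unchanged. Segment them in the stitched planes, fit a radially symmetric profile to each, and discard poor fits and implausible sizes. Pair nearest neighbours in consecutive planes, then find all the offsets in one least-squares fit, weighting each pair by the inverse of its summed centre variances and fixing one plane at zero. Do this for x and y, and subtract the offsets before tracing any vessels.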